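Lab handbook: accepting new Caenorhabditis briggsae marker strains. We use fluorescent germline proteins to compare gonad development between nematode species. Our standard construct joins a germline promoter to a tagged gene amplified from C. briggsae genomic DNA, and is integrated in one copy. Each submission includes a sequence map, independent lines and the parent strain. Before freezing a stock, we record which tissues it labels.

A worm's fluorescence combines natural background with protein made under the control of the entire construct. In C. elegans, germline transgenes can also be expressed in the intestine, possibly through intronic GATA-factor sites. The frequency is unknown in either species, so check each strain.

1. List all retained native DNA, because intronic enhancers can add tissues that the promoter would not predict.
2. Scan both intron strands for tissue-factor sites, especially GATA sites, to choose candidate tissues. Hits are only leads, since chance gives about 2Lp, with L the intron length and p the match probability per position.
3. Photograph entire animals with short and long exposures, because gonad settings can hide dim tissues.
4. Subtract the mean gut intensity of age-matched parents imaged identically, because granules autofluoresce. This step matters most. Record probable gut labeling if the remainder exceeds control variation, is specific to the tag's channel and recurs in independent lines.
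5. If the marker must be exclusive, rebuild from cDNA with synthetic introns and image again, since other elements can also cause misexpression.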